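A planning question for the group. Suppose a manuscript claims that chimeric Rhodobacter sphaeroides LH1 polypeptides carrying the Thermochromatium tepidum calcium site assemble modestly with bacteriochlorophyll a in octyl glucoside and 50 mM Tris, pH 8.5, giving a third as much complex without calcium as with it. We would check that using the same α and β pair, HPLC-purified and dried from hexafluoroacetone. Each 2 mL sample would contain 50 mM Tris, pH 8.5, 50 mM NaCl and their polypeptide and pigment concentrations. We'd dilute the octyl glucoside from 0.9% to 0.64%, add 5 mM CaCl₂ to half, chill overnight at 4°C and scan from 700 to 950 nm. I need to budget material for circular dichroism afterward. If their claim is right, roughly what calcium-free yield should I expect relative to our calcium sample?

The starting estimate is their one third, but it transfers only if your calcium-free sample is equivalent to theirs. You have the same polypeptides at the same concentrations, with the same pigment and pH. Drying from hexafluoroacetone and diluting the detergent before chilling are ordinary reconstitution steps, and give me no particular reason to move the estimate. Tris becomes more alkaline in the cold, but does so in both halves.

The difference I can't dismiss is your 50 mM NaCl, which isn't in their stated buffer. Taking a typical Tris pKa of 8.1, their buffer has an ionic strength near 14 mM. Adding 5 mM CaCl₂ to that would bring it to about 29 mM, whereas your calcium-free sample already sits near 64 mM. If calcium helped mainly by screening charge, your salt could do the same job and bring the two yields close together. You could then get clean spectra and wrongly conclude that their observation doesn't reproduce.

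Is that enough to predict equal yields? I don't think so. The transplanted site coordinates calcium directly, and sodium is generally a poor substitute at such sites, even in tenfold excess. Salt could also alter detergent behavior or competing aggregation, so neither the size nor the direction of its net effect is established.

That leaves no grounds for keeping one third as the default, since an effect of unknown sign can still be large. Nothing in the recipe takes the argument further. What tips the balance is a finding from limited experiments on these chimeric polypeptides, which is that salt hurts them. At around 60 mM ionic strength, calcium-free assembly drops below detection, while assembly with calcium survives at a reduced yield. The cause is unknown, and I would not extend that threshold to other constructs.

With your 50 mM NaCl, then, expect a calcium-free yield near zero even if the manuscript is correct. Calcium would look essential when it only helps, and tripling that sample would probably still leave you nothing to measure by circular dichroism.

Leave the NaCl out of both halves, and make the 50 mM buffer from Tris base and Tris hydrochloride so that back-titration adds no extra ions. In that buffer their claim predicts about one third, so allow roughly three times the starting material for the calcium-free sample. Run one small pair overnight and check its absorption spectra before you commit the larger amounts.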